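A biochemist would naturally assume that DNA surviving excess repair enzyme is resistant. Yet APE1, which barely cuts peptide-bearing lesions in its standard buffer, cuts them slowly in low magnesium and slight acidity. Nobody knows why.

A grower might similarly reject a combined acid and hormone treatment for Cordia seeds because gibberellin alone beats it in dishes. In soil the order reverses, possibly because irrigation removes gibberellin before it penetrates untreated coats. Both would be dismissing a candidate after seeing it in just one setting.

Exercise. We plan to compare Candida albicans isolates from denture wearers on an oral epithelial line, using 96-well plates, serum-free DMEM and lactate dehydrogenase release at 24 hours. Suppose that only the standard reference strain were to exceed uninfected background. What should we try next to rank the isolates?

Solution. The isolates stand where the uncut lesions and rejected treatment stood, with DMEM as their only trial. They may seem harmless merely because it discourages the hyphae that cause damage.

This happens with most vaginal isolates, which filament poorly in serum-free DMEM even though the reference works. For those, the remedy is serum-free, phenol red-free RPMI-1640, with one yeast per 100 epithelial cells for 24 hours. For denture isolates it remains a suspicion, so test those conditions alongside DMEM, including reference and uninfected wells in both. If the explanation holds, RPMI should give more hyphae and reproducible damage, and should then be used for ranking.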